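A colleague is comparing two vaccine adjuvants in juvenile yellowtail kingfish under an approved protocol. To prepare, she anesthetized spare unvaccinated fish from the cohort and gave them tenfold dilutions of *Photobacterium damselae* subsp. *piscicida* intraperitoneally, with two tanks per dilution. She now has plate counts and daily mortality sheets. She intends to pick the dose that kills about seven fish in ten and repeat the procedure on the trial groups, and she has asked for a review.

Her plan is sound. Choosing a dose from a dilution series becomes unreliable when intact kingfish are given a brief bath, because this bacterium seems to cross healthy skin and mucus poorly. Deaths then stay low and irregular even in strong suspensions, and a small tail cut under anesthesia is needed to make them follow the dose. Her fish, however, receive the bacteria in the body cavity. Entry is assured and mortality by this route depends on dose, so a cut would add injury for no benefit.

She should go ahead with a dose giving roughly 60–80% mortality, after checking that both tanks show a rising trend. Very few injected cells can kill, so the final dilution needs careful preparation and a plate count on the day. A blinded operator should inject all groups alike and stock each tank with equal numbers of each marked group. Moribund fish should be euthanized, and they and the survivors tested by kidney culture and PCR. Each adjuvant's relative percent survival is then 100 × (1 − vaccinated mortality/control mortality).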